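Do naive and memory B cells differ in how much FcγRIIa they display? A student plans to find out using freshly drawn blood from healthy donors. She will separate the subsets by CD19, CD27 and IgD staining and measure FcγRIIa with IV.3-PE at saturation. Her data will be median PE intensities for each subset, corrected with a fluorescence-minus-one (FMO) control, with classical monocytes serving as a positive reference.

The PE signal from a cell sums all the IV.3 attached to it, whichever receptor holds it. On blood B cells, saturating IV.3 attaches to FcγRIIb, and FMO subtraction leaves that contribution intact. An apparent subset difference in FcγRIIa could thus reflect FcγRIIb.

The student should incubate Fc-blocked cells on ice with 10 µg/mL unlabeled 2B6 N297Q, which blocks FcγRIIb, and then add IV.3, still at saturation so that FcγRIIa is not undercounted. About 15 and 20 minutes, with no wash between, are reasonable first settings.

Is this sure to work? No. It efficiently removes the staining on healthy B cells and spares the monocyte signal, but findings vary among labs, and the effect's size with other IV.3 preparations is unsettled. She should compare blocked, unblocked and FMO tubes in duplicate. Residual B-cell signal calls for titrating 2B6 and seeking other background, while a marked monocyte loss calls for checking the blocker's dose and specificity. Once these controls are satisfactory, she should compare the subsets using the blocked values.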